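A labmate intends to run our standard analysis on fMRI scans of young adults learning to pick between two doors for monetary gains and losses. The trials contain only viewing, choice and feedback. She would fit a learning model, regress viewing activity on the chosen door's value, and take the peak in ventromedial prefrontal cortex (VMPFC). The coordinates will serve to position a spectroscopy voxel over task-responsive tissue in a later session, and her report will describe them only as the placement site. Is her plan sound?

The usual approach enters chosen value alone, and its flaw is that it cannot tell value from confidence, because the two rise together. In young adults who rate confidence while learning from monetary gains and losses, the ratings predict VMPFC activity during viewing better than fitted value does. With both in the regression, value has no clear average effect. Anyone claiming that the region represents value beyond confidence therefore needs ratings and a joint model.

Your labmate needs only a place to put a voxel. Whether that tissue tracks value, confidence or both, its activity varies with her regressor, and the peak locates it. Her report attributes no computation to the site, so separating the two would answer a question she is not asking.

She should proceed as follows.

1. Fit the learning model to each participant's choices. In a simple version, the chosen door's value Q is updated after feedback to Q + α(outcome − Q), where α is the fitted learning rate.
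2. Record the chosen door's value on every trial before that update, since this is the estimate that applies during viewing.
3. Z-score those values within participant and run, keeping gain and loss trials together.
4. Use them to modulate the door-viewing regressor. Model the button press and feedback separately, convolve the task regressors with the haemodynamic response, and include the usual motion regressors.
5. Take the value coefficients to a group analysis, apply the lab's normal correction for multiple comparisons, and find the peak within VMPFC.
6. Transform that position into each participant's anatomical space and centre the spectroscopy voxel there, with the usual allowance for nearby bone and sinuses.

The plan suits its purpose. She should run it as proposed, with no ratings or extra analysis, and pass the coordinates to the spectroscopy operator.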